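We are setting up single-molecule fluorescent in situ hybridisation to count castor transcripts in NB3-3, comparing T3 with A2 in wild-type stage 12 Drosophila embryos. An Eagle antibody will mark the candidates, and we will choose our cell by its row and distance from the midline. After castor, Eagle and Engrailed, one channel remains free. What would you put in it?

Use it for Msh, and let that signal choose your cell. A2 has four Eagle-positive precursors per side, but T3 has five. Your coordinates would land on the additional one, an Msh-positive neuroblast provisionally termed NB3-4, so a difference between cell types could pass for a difference between segments. In each hemisegment, discard the two posterior cells expressing Engrailed, then count transcripts in whichever remaining Eagle-positive neuroblast is Msh-negative. In T3, expect this true NB3-3 immediately lateral to the cell you would have picked.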